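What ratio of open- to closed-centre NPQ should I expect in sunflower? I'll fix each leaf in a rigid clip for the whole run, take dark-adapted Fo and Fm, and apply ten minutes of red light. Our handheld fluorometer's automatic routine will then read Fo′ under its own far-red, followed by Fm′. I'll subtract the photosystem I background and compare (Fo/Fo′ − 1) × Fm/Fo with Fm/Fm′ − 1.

Most people would first ask whether the leaf might shift relative to the probe, but your rigid clip covers that.

The instrument itself is less certain to stay constant, since the routine turns on an additional source for a reading whose baseline was taken without it. Components in one device can affect each other, and when the quantity sought is a narrow gap between two signals, very little interference is enough to distort it.

The known example here is built-in far-red boosting the measuring light, as it can in the MINI-PAM-II. If your handheld does likewise, Fo′ will sit too close to Fo and the ratio will come out low. With an apparent drop of 5%, a boost of just 2% costs roughly 30% of the open-centre value. Wild-type Arabidopsis has a ratio of around 0.65, which is only a rough guide for sunflower, so you could easily mistake an instrument effect for a species difference.

Before trusting any figure, switch far-red on and off over an inert fluorescent standard at the routine's settings, and use a non-fluorescent blank to look for an additive offset. Divide readings made under far-red by the standard's on/off ratio before your background subtraction.

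Then extend each run by five minutes of recovery, pulsing every 30 seconds with centres reopened. Regress Fm/F′ − 1 on Fm/Fm′ − 1, leaf by leaf. That slope comes from readings less than a second apart, and it is the ratio you should expect your corrected calculation to give.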